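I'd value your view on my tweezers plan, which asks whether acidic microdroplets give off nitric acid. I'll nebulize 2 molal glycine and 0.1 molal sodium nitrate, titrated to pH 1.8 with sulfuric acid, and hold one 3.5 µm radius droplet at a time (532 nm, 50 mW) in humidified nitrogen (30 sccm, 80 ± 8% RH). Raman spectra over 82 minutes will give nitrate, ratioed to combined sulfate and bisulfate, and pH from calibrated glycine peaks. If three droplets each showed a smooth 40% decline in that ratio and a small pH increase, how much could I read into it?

Ratioing to sulfate works well in simple inorganic droplets because the reference is involatile, shares the analyte's volume and has a measurable band. Your glycine-rich droplet should keep the first two properties, provided it remains liquid, as is likely at this humidity.

That largely disposes of water uptake. Dilution weakens nitrate and total sulfate together, so it cancels in your ratio. A droplet this small also equilibrates with the surrounding humidity within seconds, so it would follow humidity changes instead of steadily swelling for 82 minutes. Those changes could nudge the pH, but cannot remove 40% of the nitrate relative to sulfur.

Band separation deserves more thought. Nitrate near 1048 cm⁻¹ overlaps bisulfate and some glycine intensity, and your titration adds roughly 1 molal total sulfate, so that background is substantial. Converting bisulfate to sulfate could therefore resemble nitrate loss. However, a rise of 0.05 pH units removes only roughly 5 to 10% of the bisulfate. Mimicking the whole decline would take a rise of a few tenths or a large change in water content, which your glycine peaks and droplet radius would reveal. Fit that region using nitrate-free spectra at matching pH and humidity, because the overlap affects the exact percentage.

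The chemistry also fits. Nitric acid has a small but finite vapour pressure over this solution, the nitrogen continually removes it, and a rough diffusion estimate for this radius gives loss over tens of minutes to hours. Losing 40% of the nitrate removes 0.04 molal acid on the starting composition's scale, which the glycine and bisulfate buffers would turn into a rise of only a few hundredths of a pH unit.

You could reasonably read the result as good evidence that these droplets lose nitrate as nitric acid, with the small pH rise as supporting evidence. The identification is indirect because you don't measure the gas, and the rate applies to this composition, size and humidity.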